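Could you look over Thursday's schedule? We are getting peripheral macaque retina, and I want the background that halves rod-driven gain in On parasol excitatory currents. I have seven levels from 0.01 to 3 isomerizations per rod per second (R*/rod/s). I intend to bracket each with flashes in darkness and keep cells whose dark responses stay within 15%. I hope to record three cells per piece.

Replace the dark brackets with a fixed flash on a reference background near 0.05 R*/rod/s. Weak responses are linear there. In darkness they are suppressed, apparently less so after exposure, so your rule could reject healthy cells and pass fading ones. This needs no appreciable bleaching, and the recovery time is poorly known.

1. Gather all dark data first, at several flash strengths. Use a fresh piece whenever you need dark gain, because one cell's backgrounds expose its neighbors.
2. Measure the reference immediately, then after each level, letting its gain plateau after the brightest ones.
3. Adjust test flashes to give similar, unsaturated responses. Subtract each preflash baseline and divide by flash strength.
4. Discard stretches where reference gain stays shifted beyond its trial-to-trial uncertainty.
5. Fit G = Gmax/(1 + I/I0), where I is the background and I0 halves gain. Leave Gmax free, since dark gain falls slightly below the peak.

The reference level is a working choice, so verify linearity by halving the flash.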